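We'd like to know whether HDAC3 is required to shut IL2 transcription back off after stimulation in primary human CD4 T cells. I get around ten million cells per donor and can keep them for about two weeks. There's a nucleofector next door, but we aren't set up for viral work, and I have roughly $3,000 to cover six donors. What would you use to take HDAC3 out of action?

I'd knock it out by nucleofecting Cas9 RNPs, which works well in primary T cells and avoids the residual enzyme left by siRNA. Cas9, synthetic guides and nucleofection reagents for six donors should cost roughly $2,000.

Activate with CD3/CD28 for 48 hours, remove the beads, and nucleofect one to two million cells with 40 pmol Cas9 and 100 pmol total of two or three pooled guides. On a Lonza 4D, P3 buffer with EH-115 is a good start. Include an AAVS1 cutting control for each donor, and pilot one donor first.

Expand in IL-2, check HDAC3 by blot and viability five days later, then rest for a day or two without IL-2. Restimulate around day 10 and sample at 0, 2, 4, 8 and 24 hours. Measure unspliced IL2 RNA alongside the mRNA, with DNase treatment, because mRNA decay also drives the decline. Compare the fall relative to each sample's peak so that stronger induction doesn't look like failed shutoff. If shutoff looks normal, check HDAC3 and histone acetylation at IL2 by ChIP-qPCR during the decline before calling it dispensable, since a blot can't show that it has left the promoter.

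If knockout harms the cells or alters induction, or you need the first stimulation of resting cells, add RGFP966 (about 5 to 10 µM) near the peak. Treat that as supporting evidence, since it can also inhibit HDAC1 and HDAC2.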